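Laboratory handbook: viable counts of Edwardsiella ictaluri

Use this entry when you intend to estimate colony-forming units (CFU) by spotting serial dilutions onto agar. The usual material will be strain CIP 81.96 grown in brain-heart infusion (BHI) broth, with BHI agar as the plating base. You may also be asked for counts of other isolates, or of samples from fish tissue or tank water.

Count CIP 81.96 on agar supplemented with bovine liver catalase. It produces patches on unsupplemented BHI agar and separate colonies when the enzyme is present. Routine broth cultures can stay plain.

1. Autoclave the BHI agar and cool it to 45–50 °C, because hotter agar can inactivate the enzyme.
2. Add fresh, filter-sterilized catalase to 100 U/mL. This is the step that makes counting possible. Work from the labelled activity: a powder with 2,500 U/mg requires 40 mg per litre.
3. Pour without delay and refrigerate the plates in the dark to preserve activity.
4. Spot measured volumes of tenfold dilutions, so that at least one falls in a countable range.
5. Incubate at 30 °C overnight and count. Return at 48 hours to catch late colonies.
6. Calculate CFU/mL as mean colonies per spot × dilution factor ÷ spot volume in mL. Report CFU, since some live cells might go unrecovered.
7. For other strains, agars, BHI lots, plating methods or sample types, put one dilution series on plates with and without catalase, because the effect is not established for those cases. Use one agar batch and equal drying so that only the enzyme differs. Read at both times.
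8. Adopt catalase if it improves separation or counts. If both sets give equal numbers of separate colonies, omit it until the lot or sample type changes. If both fail, check plate wetness, the dilution range and whether the enzyme still bubbles in hydrogen peroxide.

A new colleague may ask, "Do we actually know why it grows like that?"

The cause is unsettled. Catalase breaks down hydrogen peroxide, so perhaps peroxide in the agar stops lone cells while crowded ones protect each other. It could also be that colonies just spread and join, with no cells lost. The supplement works for CIP 81.96 either way, so put it in that strain's counting plates.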